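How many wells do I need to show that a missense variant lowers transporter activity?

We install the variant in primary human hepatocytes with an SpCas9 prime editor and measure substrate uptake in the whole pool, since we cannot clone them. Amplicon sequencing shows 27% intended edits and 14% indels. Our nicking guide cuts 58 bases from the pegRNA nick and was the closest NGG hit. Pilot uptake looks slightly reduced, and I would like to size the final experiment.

Reduce the indels before calculating sample size. Broken transporter alleles could explain the lower uptake, and extra wells cannot separate their effect from the variant's.

Your guide nicks unedited DNA, allowing both strands to be cut at once. An edit-specific (PE3b) guide largely avoids this, and your search may have missed one because SpCas9 can also use NAG PAMs weakly.

Search the variant sequence, opposite the pegRNA protospacer strand, for 20-base targets followed by NAG or NGG. Retain those where the variant creates the PAM or alters the target, preferably in the ten bases nearest the PAM. Closely spaced nicks are allowed.

Compare them in replicate with untreated and pegRNA-only pools. Set an indel ceiling too low to explain the uptake change you care about. Below that ceiling, choose the best edit-to-indel ratio among guides that outperform the pegRNA alone. NAG guides have little track record and some may do nothing, so drop the second nick if no guide passes.

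Then repeat the uptake pilot, and use its effect size and variance for your power calculation.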